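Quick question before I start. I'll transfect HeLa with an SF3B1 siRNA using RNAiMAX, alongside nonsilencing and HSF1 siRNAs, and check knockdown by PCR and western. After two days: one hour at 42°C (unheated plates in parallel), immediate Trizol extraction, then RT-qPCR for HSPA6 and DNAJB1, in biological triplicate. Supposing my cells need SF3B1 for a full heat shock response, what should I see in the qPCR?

I'll start with what the transfection does besides removing SF3B1. RNAiMAX and duplex RNA can stress cells, but the nonsilencing control shares that exposure, and two days leaves time for the acute effects to settle. That control doesn't share the SF3B1 siRNA's seed sequence, so off-target silencing is possible. To mimic the result, though, it would have to substantially suppress one of the relatively few factors limiting this strong response. I think that is much less likely than an on-target effect, particularly given your premise. A second siRNA would strengthen the attribution, but it doesn't change my prediction.

Next I consider the knockdown itself, since losing a core splicing factor can reduce cell numbers and reference transcripts. Equal RNA input handles the cell numbers. A falling reference would inflate both targets, but comparing heated with unheated cells within each siRNA largely cancels that shift. Impaired splicing could also lower mature DNAJB1 directly, whereas HSPA6 is intronless, so a fall in both would be hard to explain by missplicing of the measured transcripts.

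Then there is Trizol, which stops the response promptly but can carry over genomic DNA that HSPA6 primers will amplify. That could distort its very low unheated baseline and hence the fold induction, but it should be negligible beside the heated signal. Routine DNase treatment and a no-RT well cover it.

I'd expect strong induction in the nonsilencing cells after one hour at 42°C, roughly hundreds-fold or more for HSPA6 and several-fold to tens-fold for DNAJB1. With SF3B1 knocked down, both should still rise but reach clearly lower levels, giving later Ct values after normalization. HSF1 knockdown should also blunt both, probably more strongly, while unheated samples stay low throughout.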